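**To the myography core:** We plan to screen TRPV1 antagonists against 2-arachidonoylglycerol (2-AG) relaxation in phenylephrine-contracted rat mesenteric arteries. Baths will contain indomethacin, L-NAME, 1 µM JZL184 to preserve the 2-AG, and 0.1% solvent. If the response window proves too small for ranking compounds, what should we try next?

**Reply:** You are relying on a background inhibitor to affect only breakdown. Such a drug can also disturb what you measure against, erasing the effect you wanted to reveal. Prolonged bafilomycin, intended to reveal proteins reaching lysosomes, can keep them from arriving, probably by stalling Golgi exit.

Your window depends on contraction, and JZL184 above 300 nM reportedly relaxes these vessels, though the evidence is slight and the cause unknown. Adding more could shrink the window further.

Try less, because that relaxation limits the usable dose. A 40-minute incubation at 300 nM enhances the 2-AG response. Check inhibitor alone against vehicle for a full run, and reduce it if tone slips. If enhancement is missing, lengthen the incubation or verify inhibition before raising the concentration.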